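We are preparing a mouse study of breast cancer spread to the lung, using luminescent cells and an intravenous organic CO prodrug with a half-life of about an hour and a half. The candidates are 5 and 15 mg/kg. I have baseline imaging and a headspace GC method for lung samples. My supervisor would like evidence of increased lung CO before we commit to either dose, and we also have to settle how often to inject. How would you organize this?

Advance the lowest tolerated dose that meaningfully slows metastasis relative to its CO-depleted product, whether or not lung CO rises. Headspace GC includes the lung's native CO, around 8–9 pmol/mg, and animals commonly differ by 1–2. The small, passing contribution of an effective dose can be lost within that range, so your supervisor's requirement might eliminate the regimen you want.

1. Establish tolerability and measure carboxyhemoglobin in healthy mice. Do not escalate because it looks low. It follows dose only loosely and can be under 3% an hour after an effective injection.
2. Set up a pilot lasting two to four weeks in your breast cancer model. Begin with roughly six mice in each arm, and give every regimen its own matched depleted control.
3. Include 5 mg/kg three times weekly and 15 mg/kg once weekly in the same run. Splitting may work better, but that needs confirming. Add a lower dose if possible, since 5 mg/kg is only a starting point and the minimum is unknown.
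4. Acquire images every week and fit log(signal) = a + b×day + c×treatment + d×day×treatment. Use generalized estimating equations clustered by mouse, because repeated images of one animal are correlated.
5. Specify beforehand that the upper 95% confidence limit for d must be negative, and state what size of effect matters. For scale, with natural logs, a d of −0.05 per day halves the signal relative to control in about two weeks.
6. Verify the choice with lung histology and a downstream marker such as nuclear SP1 in metastases after repeated dosing. The marker is not a validated basis for selection.

To explain the change, show your supervisor n = 16×(SD/difference)². Resolving 1 pmol/mg against an SD of 1.5 costs about 36 mice per group. Experience across compounds and sampling times is sparse, and some models do show a rise. Record lung CO if you like, and test whether it tracks response before relying on it.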